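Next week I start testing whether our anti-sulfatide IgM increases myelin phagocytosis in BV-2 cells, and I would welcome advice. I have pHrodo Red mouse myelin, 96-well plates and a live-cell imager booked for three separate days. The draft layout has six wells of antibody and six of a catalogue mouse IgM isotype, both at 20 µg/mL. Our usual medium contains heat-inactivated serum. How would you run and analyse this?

Your most important addition is six wells of cells, myelin and vehicle on every plate. Isotype IgM sometimes holds uptake below the untreated level, so your present layout could make an ineffective antibody look active. That warning rests on a single laboratory and product, and these wells will check yours.

Exchange both antibodies into the same preservative-free buffer. Switch to 0.5% serum that has not been heat-inactivated to retain complement, and add 80 µg/mL of each IgM if space allows. Scan every two hours for 24 hours, as BV-2 groups may need over ten hours to diverge.

From background-subtracted areas under the curves, work out test/vehicle, isotype/vehicle and test/isotype for each independent run. Use the log ratios across runs for confidence intervals, and present all three. You have stimulation only if the test/vehicle interval stays above 1, and specific stimulation only if test/isotype does likewise.

Should the isotype shift uptake, try another nonbinding IgM. Follow up a positive result with Fc blockade, unrelated membranes and lysate CNPase, retaining both controls throughout.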